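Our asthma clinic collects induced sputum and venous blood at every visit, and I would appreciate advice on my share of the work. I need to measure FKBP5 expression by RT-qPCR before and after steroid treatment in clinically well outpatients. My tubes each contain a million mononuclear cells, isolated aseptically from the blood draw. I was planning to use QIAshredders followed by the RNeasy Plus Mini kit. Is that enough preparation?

Yes, your plan is sufficient. Extra disruption with ceramic beads matters for sputum, where bacteria probably survive lysis and their DNA escapes the gDNA eliminator column. Your cells came from aseptically handled blood of well patients, so that source of DNA is absent. Lyse each pellet in 350 µL of RLT Plus, spin it through the shredder and then the eliminator, and purify RNA from the flow-through as the kit directs. Quantify by absorbance and proceed to RT-qPCR with your usual no-reverse-transcriptase control.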